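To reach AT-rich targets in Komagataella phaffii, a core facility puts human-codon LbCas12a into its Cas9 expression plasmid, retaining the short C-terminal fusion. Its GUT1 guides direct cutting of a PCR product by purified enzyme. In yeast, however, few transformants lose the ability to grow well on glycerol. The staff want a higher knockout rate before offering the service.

**Why is the plasmid's record with Cas9 insufficient reassurance?**

The retained fusion probably includes an SV40 nuclear localization signal, whose usefulness depends on its cargo. With the related nuclease MAD7 in this yeast, SV40 can give an order of magnitude less disruption than the host's Set7 signal. Cutting DNA in a tube says nothing about nuclear entry.

**What should the staff compare?**

They should attach a single C-terminal SV40 or Set7 signal to each of several LbCas12a coding sequences, holding promoter and guide constant. For every pairing, they should count transformants and test 40–70 random ones on glycerol. If only one new build is affordable, the signal swap comes first. Simply ordering a host-optimized gene is a gamble, because with MAD7 this can reduce both editing and colony recovery, and the outcome depends on the signal.

**Could they just adopt Set7 without the comparison?**

No. Support for Set7 is limited even for MAD7, and another nuclease may rank the signals differently. They should let their own counts decide, then confirm the choice by sequencing edits at other loci.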